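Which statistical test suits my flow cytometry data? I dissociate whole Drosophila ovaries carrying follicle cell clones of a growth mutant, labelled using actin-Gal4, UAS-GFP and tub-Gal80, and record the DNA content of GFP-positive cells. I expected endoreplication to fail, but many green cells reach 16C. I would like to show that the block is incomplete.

Establish genotype before testing anything. Endocycling cells come from older chambers, and from stage 6 GFP can escape Gal80 repression, probably through excess Gal4. Your green 16C cells could be non-mutant, disguising a complete block. This leak is poorly documented, so run matched ovaries lacking FLP.

Put ubiquitin-driven nuclear RFP on the Gal80 arm and gate on intact, green, RFP-negative cells. Because damage can also remove fluorescent markers, check that gate in identically dissociated controls without FLP. Confirm by imaging clones with twin spots in gently dissected ovarioles, fixed before pipetting.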